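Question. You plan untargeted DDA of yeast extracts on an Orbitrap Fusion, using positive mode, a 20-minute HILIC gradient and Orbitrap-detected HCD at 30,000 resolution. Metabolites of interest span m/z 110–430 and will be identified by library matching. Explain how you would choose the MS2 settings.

Model answer. One method must record ions of very different sizes. An instrument may accept a wide window without being equally sensitive across it, so extending one end can cost signal at the other.

On the Fusion, fragments above about five times the first mass can be poorly detected, probably because they are transmitted inefficiently. A start of 50, which works on a Q Exactive, would put the limit near 250. Larger yeast metabolites could then lose their heavy fragments and go unidentified.

I would begin at m/z 85, giving useful coverage to about 425. Because findings vary between laboratories, I would run light, middling and heavy standards at starts of 50, 70, 85 and 100, with energy and ion filling fixed, and keep the lowest start that preserves absolute heavy-ion intensities. Collision energy is tuned afterwards. For amino acid fragments at 70, 72 and 84, I would add and validate a scan from 50 for precursors below 250.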